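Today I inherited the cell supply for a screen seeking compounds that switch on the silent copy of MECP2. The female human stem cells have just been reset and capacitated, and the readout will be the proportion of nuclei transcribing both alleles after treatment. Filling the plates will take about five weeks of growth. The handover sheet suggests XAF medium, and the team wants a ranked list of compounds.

If the inactive X erodes beforehand, spontaneous reactivation could masquerade as hits. XAF's continued Wnt inhibition won't prevent that, and XIST lasts longer in E8. I'll therefore bank now, expand in E8 and plate early, since even E8 cultures eventually erode.

Before dosing, I'll count nuclei missing both XIST and H3K27me3 domains and confirm that nascent MECP2 is monoallelic. Biallelic XACT alone won't worry me, as it can outlast inactivation. The case for E8 rests on little data, so I'll track some cells in XAF alongside.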